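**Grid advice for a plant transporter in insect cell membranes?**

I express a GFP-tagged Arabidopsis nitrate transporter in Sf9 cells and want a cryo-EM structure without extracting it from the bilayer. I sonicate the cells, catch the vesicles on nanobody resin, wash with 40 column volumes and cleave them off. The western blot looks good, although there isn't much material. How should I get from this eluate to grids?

**Best answer**

Put the eluate through a size-exclusion column and freeze the void peak. Even thoroughly washed vesicles can image poorly, and this step can greatly improve their contrast and distribution. The vesicles emerge together, while anything small enough to enter the beads lags behind. That probably rids you of protease, stray proteins and fragments that add noise. Simply spin-concentrating retains everything above the filter's cutoff.

Working at 4 °C, reduce the eluate to 0.5 ml in a 100 kDa regenerated-cellulose filter and spin at 10,000g for 2 minutes. Load the supernatant on a Superose 6 Increase 10/300 equilibrated in your elution buffer. Collect the void, usually at 8.5–9 ml, bring it to about 30 µl, keep it on ice and make grids straight away. Screen supports and blot times.

The evidence is qualitative and limited, and losses are unknown, so save the later fractions, where very small vesicles may turn up. Also freeze a little uncolumned eluate at the same vesicle concentration. Drop the column in future only if that control images equally well in comparable ice.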